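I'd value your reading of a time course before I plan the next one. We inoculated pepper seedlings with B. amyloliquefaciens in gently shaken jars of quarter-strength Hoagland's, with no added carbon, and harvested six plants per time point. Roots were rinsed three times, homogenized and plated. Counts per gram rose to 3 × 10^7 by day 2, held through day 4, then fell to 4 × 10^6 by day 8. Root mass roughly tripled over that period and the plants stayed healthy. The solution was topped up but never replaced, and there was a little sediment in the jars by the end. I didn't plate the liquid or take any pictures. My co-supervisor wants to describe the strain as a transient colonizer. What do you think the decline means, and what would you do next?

I wouldn't call it transient, since 4 × 10^6 per gram at day 8 is still substantial colonization. Root growth probably explains part of the decline. Counts per gram fell 7.5-fold, but if mass tripled over the same interval, counts per root fell only 2.5-fold. Recalculate per plant using your actual weights and see whether that drop exceeds the scatter.

Any remaining loss probably reflects carbon limitation or stale solution, causing detachment and sporulation. If your strain clumps, it may also have built a thicker biofilm that sheared off in the three rinses. The sediment could be shed cells, root debris or mineral precipitate.

Next, I'd run to day 21, comparing replaced with topped-up solution. Plate old root, new growth, liquid and sediment, before and after 15 minutes at 80°C to count spores. Rinse with two slow dips and image some roots before and after. If much biofilm comes off, treat counts as minimums and test spread to a sterile seedling. A plateau per plant supports persistence, while a continuing fall even in fresh solution, with little rinsing loss, would support your co-supervisor.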